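You might think that a gene-silencing RNA which matches the negative control has left expression alone. But the control RNA can itself lower the reporter signal, possibly through a chance match to a host gene. Both have then reduced expression, and the comparison shows nothing.

Now take mice choosing between a new maze arm and a familiar one. Light delivered to manipulate neurons during the delay and test can erase the preference even in controls lacking the light-sensitive protein, perhaps by distraction. In both cases, the baseline has already moved where the treatment was expected to go.

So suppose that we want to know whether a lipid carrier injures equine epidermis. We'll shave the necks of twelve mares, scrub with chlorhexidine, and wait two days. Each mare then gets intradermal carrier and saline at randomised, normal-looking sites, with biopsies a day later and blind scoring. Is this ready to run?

Notice that every sample is processed before the comparison begins, and any injury from that processing leaves less room to see injury from treatment. Our razor and scrub correspond to the light, and our saline site to the control RNA. A damaging carrier could tie with saline and be declared safe.

And here is something you have to know about horses: shaving and scrubbing can leave microscopic ulcers and inflammation that are still there days later, however healthy the skin looks. So amend the plan. Sample untouched skin and prepared, uninjected skin as well. Try clipping gently and shaving only just before biopsy, which should give inflammation little time to develop, although it remains untested. Count ulcers against the carrier only where they exceed the preparation background, and if controls are ulcerated, don't read a tie as safety.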